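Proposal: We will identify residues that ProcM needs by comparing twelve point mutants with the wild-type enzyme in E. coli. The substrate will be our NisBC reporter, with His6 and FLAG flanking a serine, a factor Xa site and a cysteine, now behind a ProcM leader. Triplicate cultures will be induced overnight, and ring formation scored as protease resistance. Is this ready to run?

Review: The usual concern would be recognition of the leader, but you have supplied the matching one. I am more troubled that a single tagged molecule, validated with another partner, underlies every comparison.

Additions made for detection bring bulk and charge that can obstruct a molecule's working contacts. If function is already lost, further damage becomes invisible. In the parasite Toxoplasma, a large tag on a kinase can impair movement, probably through its size, so that destroying the kinase changes nothing more and it seems unnecessary.

Here the wild-type reaction could already be at background. All twelve mutants would then resemble it, and essential residues would look dispensable.

The tags are part of ProcM's substrate. A FLAG reporter that NisBC cyclizes well can give no rings with ProcM, probably because FLAG is so acidic, and the more neutral HA can restore them. Please build an HA/His6 version and test both reporters with wild-type ProcM and without synthetase. Start the mutant panel only with a reporter whose resistance clearly exceeds its enzyme-free background.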